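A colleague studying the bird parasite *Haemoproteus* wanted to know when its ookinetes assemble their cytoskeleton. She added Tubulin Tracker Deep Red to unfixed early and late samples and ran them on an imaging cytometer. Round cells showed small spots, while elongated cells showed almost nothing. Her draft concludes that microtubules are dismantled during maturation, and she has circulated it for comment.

Direct staining is routine, but it assumes that every stage admits the probe. Mature *P. berghei* ookinetes can exclude it while carrying a full array. Reports are mixed even for that species, so she must test her own parasite.

She should treat a late aliquot with 250 µg/mL lysophosphatidylcholine for 2 minutes, wash it, and stain it beside an untreated one. Peripheral labeling confined to the treated aliquot, even in just some cells, would suggest poor entry. Any claim of disassembly should await electron microscopy or immunofluorescence on fixed cells.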